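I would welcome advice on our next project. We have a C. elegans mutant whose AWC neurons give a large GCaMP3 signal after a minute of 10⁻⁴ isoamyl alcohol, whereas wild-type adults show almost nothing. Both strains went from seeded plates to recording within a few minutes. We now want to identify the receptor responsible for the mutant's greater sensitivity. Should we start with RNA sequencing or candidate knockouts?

Postpone both until you know that sensitivity is what changed. Wild-type adults coming straight off food can lack a detectable AWC removal response, even at ten times your concentration. Your mutant may simply have lost that control by feeding state, as happens without the kinase CMK-1.

First, establish a food-free holding time. Try separate wild-type groups at 0, 15, 30, 60 and 120 minutes, and take the earliest that responds dependably. This also checks the feeding effect locally, which matters because labs disagree about it.

Next, image both genotypes fed and starved in shared sessions, with at least ten animals in each condition. Match the strains for time off food, including loading. Express signals as (F − F₀)/F₀ from a fixed baseline, and judge individual peaks against matched buffer-only switches.

If starvation brings wild type up to the mutant's level while the mutant responds in both states, direct the project toward feeding-state regulation. If a difference persists after starvation, run a concentration series in starved animals before committing to a receptor search.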